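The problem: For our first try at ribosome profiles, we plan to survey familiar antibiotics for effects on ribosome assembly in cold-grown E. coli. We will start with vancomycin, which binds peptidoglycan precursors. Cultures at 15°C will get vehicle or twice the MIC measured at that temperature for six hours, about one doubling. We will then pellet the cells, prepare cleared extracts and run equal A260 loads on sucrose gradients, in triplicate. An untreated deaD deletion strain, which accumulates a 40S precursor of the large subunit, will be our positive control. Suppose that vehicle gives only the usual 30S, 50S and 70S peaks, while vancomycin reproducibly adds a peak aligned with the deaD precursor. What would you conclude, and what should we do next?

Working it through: A peak beside the deaD precursor tempts me to call this an assembly defect, but a gradient measures sedimentation. An unfinished large subunit and a damaged mature one could both run near 40S. Which could this treatment produce?

Vancomycin is normally excluded by the outer membrane, but I know cold sensitizes E. coli, and the MIC was measured at 15°C, so I accept that it acts. Cold alone does not explain the peak, because vehicle lacks it. The drug absorbs ultraviolet light, but free drug carried over should stay near the top of the gradient. One doubling allows plenty of new ribosome synthesis if growth continues, so a true precursor remains possible.

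However, that same growth with blocked wall synthesis should leave fragile or lysing cells, which we then pellet and resuspend. Damaged envelopes leak magnesium, and I know that E. coli keeps RNase I in its periplasm, where it is normally separated from ribosomes. Magnesium loss loosens subunits and exposes their RNA to cleavage. Mature 50S particles could therefore become slower particles in the culture or during harvest, before they meet protective extraction buffer.

Our controls would miss this. Both vehicle and deaD cells have sound walls until we deliberately break them. Triplicates would reproduce the damage faithfully, and equal A260 loading would conceal how much material had been lost. The deaD strain only shows where a real precursor runs.

What separates the explanations is the particle's age. A stalled intermediate should contain RNA made mainly during treatment, whereas breakdown should draw on ribosomes that existed beforehand.

I conclude only that vancomycin yields a particle near 40S, and I think damage is more likely than an assembly defect, without being certain. Before extending the survey, I would label RNA with radioactive uridine, chase until the label is in mature ribosomes, and repeat the vancomycin and vehicle gradients. If the new peak carries about as much label per A260 as the 50S, it is breakdown. If it is largely unlabelled, we have an assembly lead worth pursuing.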